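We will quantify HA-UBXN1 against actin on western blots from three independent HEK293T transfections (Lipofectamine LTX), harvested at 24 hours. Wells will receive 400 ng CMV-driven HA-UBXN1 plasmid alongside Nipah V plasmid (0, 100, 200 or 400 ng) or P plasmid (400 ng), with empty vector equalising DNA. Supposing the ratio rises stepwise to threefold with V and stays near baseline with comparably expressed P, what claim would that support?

Every well receives the same amount of HA-UBXN1 plasmid and total DNA, and actin corrects for loading. A stepwise rise across three transfections, with bands in the linear range, would therefore be hard to attribute to chance variation.

Could V simply boost expression from any accompanying plasmid? It antagonises interferon responses, so the obvious route would be relief of an antiviral brake on expression. To explain a threefold rise, that brake would have to be removing about two thirds of the output without V. HEK293T cells have little functional cGAS–STING signalling and make very little interferon in response to plasmid DNA, so this is unlikely. P also shares V's STAT1-binding N-terminal region and imposes a similar expression burden, yet leaves the ratio unchanged. P does not control for every activity of V, but together these points make a general boost a poor explanation for an effect this large.

Because V and P diverge at their C-termini, the contrast points towards V's unique cysteine-rich domain. The blot measures abundance at one time, so a claim of slower degradation would belong to a subsequent chase experiment.

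The result would support the claim that Nipah V raises the level of co-expressed HA-UBXN1 in HEK293T cells in a dose-dependent manner, by up to about threefold at 24 hours, and that comparably expressed P does not.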